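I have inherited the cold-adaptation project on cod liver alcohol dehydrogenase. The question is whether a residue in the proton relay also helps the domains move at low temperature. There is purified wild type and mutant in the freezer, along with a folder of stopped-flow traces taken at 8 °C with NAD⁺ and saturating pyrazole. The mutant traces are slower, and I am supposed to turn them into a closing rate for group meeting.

Before I call this protein stiff, I need to know what those traces time. Pyrazole captures the closed form, then sheds a proton and bonds to NAD⁺. A broken relay could delay that first-order chemistry, and saturation would only shorten the wait for binding. The curves would look just as tidy.

My best test is to change the capturing ligand, since an earlier motion cannot depend on what binds afterward. I'll try trifluoroethanol, which makes no adduct, and caprate, which needs no deprotonation, after confirming that both bind the fish enzyme.

For each, I'll mix enzyme against varied NAD⁺ plus varied ligand at 8 °C, exciting at 295 nm and reading at 320–340 nm. Wild type gets identical treatment. A deficit seen only with pyrazole would point to its chemistry, while agreement would vindicate the folder.

I'll then fit the quickest ligand's traces together by numerical integration, with separate fluorescence factors for each species, and see whether those closing and reopening constants also accommodate the other ligands. They remain estimates that assume capture follows closure.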